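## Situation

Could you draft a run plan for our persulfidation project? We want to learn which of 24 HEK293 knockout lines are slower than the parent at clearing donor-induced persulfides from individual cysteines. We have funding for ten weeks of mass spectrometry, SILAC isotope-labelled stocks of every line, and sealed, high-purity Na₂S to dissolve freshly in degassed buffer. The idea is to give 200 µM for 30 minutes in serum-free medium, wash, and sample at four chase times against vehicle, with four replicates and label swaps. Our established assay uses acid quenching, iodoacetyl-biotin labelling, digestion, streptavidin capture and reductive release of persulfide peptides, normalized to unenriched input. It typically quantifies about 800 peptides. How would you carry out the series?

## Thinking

I'll start with the size of this. Twenty-five lines, four times and four replicates make 400 donor-versus-vehicle SILAC mixtures, or 800 injections with inputs. At two hours each, that is 67 of the 70 days, so there is no second attempt.

Could coverage sink it? Some of the 800 peptides will drop out across times, but hundreds should remain. Decay during handling worries me little, given the established acid quench. Yet detecting 800 peptides doesn't tell me that any rise with this donor, and clearance can only be measured from a rise.

So what does the pulse deliver? Sulfide cannot persulfidate a reduced thiol without an oxidation step. It needs a disulfide or sulfenic acid, or conversion to sulfane sulfur. Polysulfide contaminants supply that in aged stocks, but pure, fresh, degassed Na₂S minimizes them. With a pKa near 7, roughly a quarter of the dose is volatile H₂S. If its half-life in a dish is five to ten minutes, 200 µM falls to about 3 to 25 µM before the wash. Meanwhile, thioredoxin and glutathione keep removing persulfides, plausibly within minutes. Mitochondrial sulfide oxidation will generate some, but removal could be winning before the chase starts.

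If a site rises only 1.2-fold and ratios scatter by 20 percent, four replicates barely detect the pulse, let alone slower decay. I can't know that induction will be so weak, and some labs do see a clear rise with sulfide salts where others see little, but I think it a serious risk, and every knockout would then look misleadingly normal.

I would therefore spend week one on the parent alone, comparing the proposed pulse with a defined polysulfide such as Na₂S₂, each against vehicle, at 0, 10, 30 and 90 minutes after washing. Four replicates with label swaps and inputs cost 64 injections. I would keep Na₂S if dozens of sites reproducibly double and then decay measurably, switch if only polysulfide achieves that, and hold the screen if neither does. The knockouts then follow at time zero and the two most informative chase times, about 600 injections, leaving room for a parent in every batch.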